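Making Toxoplasma dependent on added uracil is meant to stop it multiplying in an animal. I read that one such strain nevertheless grows slowly in immunodeficient mice and eventually kills them, without reverting. It probably gets by on traces of host uracil.

Large T protein is similarly trusted to disable the damage regulator p53 in mouse fibroblasts. Under heavy, sustained DNA damage, p53's target genes rise anyway, probably because enough protein escapes restraint. In both cases, time or strong stimulation seems to expose an incomplete block.

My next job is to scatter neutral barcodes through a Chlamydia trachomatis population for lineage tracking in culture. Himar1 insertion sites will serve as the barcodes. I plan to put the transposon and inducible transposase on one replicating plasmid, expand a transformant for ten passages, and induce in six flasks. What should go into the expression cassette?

Those ten passages give any imperfect block ample time to show itself. My uninduced switch matches the missing uracil or large T, and a hyperactive transposase would magnify whatever slips past. The direction differs from the parasite's, though. Residual activity would shrink my population, by wrecking donor plasmids and essential genes. Even a hypothetical 10% loss per generation leaves about 4% of the expected yield after thirty generations.

I should therefore pick the most active enzyme that remains stable for the entire job. Hyperactive C9 can fail in Chlamydia, probably through such leakage, although why other hosts tolerate it is unknown. I'll start with intermediate E137K under joint tet promoter and theophylline riboswitch control, which both propagates and transposes there. An empty-vector line will run alongside for all ten passages.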